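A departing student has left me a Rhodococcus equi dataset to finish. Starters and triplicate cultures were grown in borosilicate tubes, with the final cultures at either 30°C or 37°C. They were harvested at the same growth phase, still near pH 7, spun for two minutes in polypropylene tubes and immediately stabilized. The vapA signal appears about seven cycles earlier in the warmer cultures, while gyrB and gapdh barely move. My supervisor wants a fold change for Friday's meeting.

Can I trust the cool cultures as a baseline? I would doubt them if they had grown in plastic, since some lots raise vapA transcription at a temperature that normally keeps it low. That would make the response look too small.

These cells grew in borosilicate, which is glass, from the starter onward. They met polypropylene only for a quick spin before stabilization, and that is reasonable handling. The concern does not apply, so I have no reason to regrow anything or test tube lots.

I will do the ordinary efficiency-corrected calculation. Each gene's relative quantity is its measured amplification factor raised to the power of the mean 30°C Cq minus the sample's Cq. Dividing the vapA quantity by the geometric mean of the two reference quantities gives the normalized change.

With amplification close to doubling, seven cycles amounts to a little over a hundredfold, which suits this gene. On Friday I will present the calculated value as the temperature response, along with the spread among the three replicates.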